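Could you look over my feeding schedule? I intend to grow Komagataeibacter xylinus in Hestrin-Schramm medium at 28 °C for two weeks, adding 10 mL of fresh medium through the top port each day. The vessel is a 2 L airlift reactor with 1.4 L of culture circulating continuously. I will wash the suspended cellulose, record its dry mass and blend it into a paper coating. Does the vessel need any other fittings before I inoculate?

Your feeding schedule calls for no extra fittings.

Daily additions from above cause trouble when this organism is grown in still medium and the goal is a single thick piece. Under those conditions, a feed just 1 mm deep puts the floating pellicle under, and repeated feeds leave a pile of unbonded sheets. The remedy there is stainless steel mesh with 1 mm openings, secured at the starting liquid level before the pellicle forms.

Your culture circulates continuously in an airlift, and its cellulose grows in suspension. There is no surface pellicle for a feed to submerge, so a support would have nothing to hold up.

Leave room for the additions, which come to 140 mL at most, and keep the air running as you add each 10 mL aseptically. After two weeks, collect the cellulose and wash out the cells and medium. Weigh the well-mixed wet harvest, dry a weighed portion to constant mass, and use its solids fraction to calculate the total. Go ahead and inoculate the reactor as it is.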